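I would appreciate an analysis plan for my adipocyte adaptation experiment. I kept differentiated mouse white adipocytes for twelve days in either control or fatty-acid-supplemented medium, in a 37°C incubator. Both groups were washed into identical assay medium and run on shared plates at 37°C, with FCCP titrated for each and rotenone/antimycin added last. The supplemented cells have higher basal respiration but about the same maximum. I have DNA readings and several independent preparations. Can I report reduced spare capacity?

These traces arise as cells consume oxygen first to meet their ordinary needs, then at a stimulated rate when FCCP dissipates the proton gradient, and finally at a background rate once the respiratory chain is blocked. All three rates can depend on the temperature during measurement.

That dependence causes trouble when adipocytes adapted for days to 31°C are warmed to 37°C for the assay. Their roughly 2.5-fold basal increase remains visible, but a higher maximum that is evident at 31°C can disappear. Your groups both lived at 37°C and were measured at 37°C, so neither underwent that shift. The standard analysis applies, and you need no second assay temperature.

1. Inspect the traces for steady baselines and successful injections, applying the same exclusion rules to both groups.
2. Take each well's rate after rotenone/antimycin as its background. Using the well's own value allows for any effect of the supplement on nonmitochondrial oxygen use.
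3. Subtract that background from the initial rate to obtain basal respiration.
4. Subtract it from the peak rate at your optimized FCCP dose to obtain maximal respiration.
5. Calculate spare capacity as maximal minus basal respiration for each well.
6. Divide these values by the well's DNA content, since twelve days in different media may have changed cell numbers.
7. Average replicate wells for each group within each preparation. Compare the groups in a paired analysis, treating preparations as the independent replicates.
8. Report the difference and confidence interval for each parameter. Check that the interval for the maximum is narrow enough to exclude a change you would consider important.

If the pattern holds after these corrections, you can report that supplementation raised basal respiration without a detectable change in the maximum, and so reduced spare capacity under your assay conditions.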